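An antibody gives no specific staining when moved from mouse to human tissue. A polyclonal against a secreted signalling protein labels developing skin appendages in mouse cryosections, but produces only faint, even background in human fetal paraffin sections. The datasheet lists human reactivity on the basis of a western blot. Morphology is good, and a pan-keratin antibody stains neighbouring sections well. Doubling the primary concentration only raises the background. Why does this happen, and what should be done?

The likeliest cause is epitope masking by formalin fixation and paraffin processing. Species and preparation changed together, and a western blot only shows recognition of denatured protein. Abundant keratin is too forgiving a control to exclude this. Weak recognition of the human protein and low expression at that stage come next.

1. Stain mouse paraffin sections of the proven stage, with mouse cryosections alongside. Failure only in paraffin implicates processing, while success in both points towards species or expression.

2. Compare citrate pH 6 and Tris-EDTA pH 9 retrieval for 20 minutes at about 95°C. Use baked, charged slides because skin lifts easily.

3. Return to the original primary concentration, incubate overnight at 4°C and use polymer HRP or tyramide detection, with a peroxidase block and matched IgG control.

4. If mouse paraffin works, check immunogen conservation and stain a known positive human tissue or embedded transfected cells. Failure there calls for an antibody validated on human paraffin sections.

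5. Confirm that neighbouring sections contain appendages at the right stage, since expression can be brief and focal.

If retrieval never works, switch to lightly fixed human cryosections. RNAscope on the existing blocks is another good fallback, although it locates the producing cells rather than the secreted protein.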